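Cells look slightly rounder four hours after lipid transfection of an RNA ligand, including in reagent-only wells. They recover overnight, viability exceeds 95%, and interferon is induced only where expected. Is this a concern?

No, this is a normal response to lipid transfection, and I'd carry on with your current protocol. Cationic lipids briefly disturb membranes and cell attachment, so slight rounding at four hours is common. Seeing it in the reagent-only wells points to the lipid as the cause, while overnight recovery and viability above 95% show that the cells tolerate it. Most importantly, interferon appears only where it should, so the reagent isn't generating your signal.

For the next run, a few routine habits will keep things consistent:

- Keep the reagent-only control, and use it as your baseline, since it accounts for any small effect of the lipid.
- Use the same amount of lipid in wells you intend to compare. If you titrate the ligand, make up the total RNA with a nonstimulatory RNA so that the complexes stay similar.
- Transfect at a consistent density, usually around 70 to 80% confluence, because sparse cells receive more lipid each and tend to round up more.
- Pipette gently down the side of the well if you wash or harvest at four to six hours, as rounded cells lift more easily. For RNA, you can simply remove the medium and lyse directly in the well.

The only reason to adjust anything now would be an early readout that depends on cell shape, such as imaging the cytoskeleton or scoring IRF3 nuclear translocation, which is harder in round cells. In that case, try about a quarter to a half less reagent alongside your usual amount and check that induction holds up. Coating the coverslips with fibronectin or poly-D-lysine also helps the cells stay attached.

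I'd revisit the conditions if rounding began to persist overnight, cells started detaching, or interferon appeared in the controls. A quick photograph at four hours and another the next morning will give you a handy reference for when you change reagent lots or move to a new cell line.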